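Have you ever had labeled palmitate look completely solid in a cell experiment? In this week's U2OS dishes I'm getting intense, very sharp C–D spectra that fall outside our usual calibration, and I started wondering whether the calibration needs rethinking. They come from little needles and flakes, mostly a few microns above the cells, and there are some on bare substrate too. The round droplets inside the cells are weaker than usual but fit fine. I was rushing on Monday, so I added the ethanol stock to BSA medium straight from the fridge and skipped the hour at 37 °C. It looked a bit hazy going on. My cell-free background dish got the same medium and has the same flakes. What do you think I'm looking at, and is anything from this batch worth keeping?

Those are almost certainly crystals of precipitated palmitate, given the haze and the flakes in your cell-free dish. In cold medium it came out of solution before binding BSA, so your calibration is fine.

- Keep the intracellular droplet spectra as qualitative data, excluding any near flakes. The cells received a lower, unknown dose, so repeat any uptake or fluidity comparisons.
- Save a flake spectrum for recognizing precipitate in future.
- Make fresh medium, adding the stock slowly to BSA medium at 37 °C while mixing, and allow the full hour. Aim for about 3:1 palmitate to BSA and under 0.5% ethanol.

It should be clear before use. If it is hazy, remake it, because filtering removes part of the dose.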